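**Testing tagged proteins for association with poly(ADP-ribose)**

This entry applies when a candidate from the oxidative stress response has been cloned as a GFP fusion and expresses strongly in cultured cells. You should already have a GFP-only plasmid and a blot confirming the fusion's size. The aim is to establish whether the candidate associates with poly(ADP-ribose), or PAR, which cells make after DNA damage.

Most people would immunoprecipitate from peroxide-treated cells and probe for PAR. That risks a false negative, because the overexpressed candidate may suppress PAR production. CHD6 does so even under PARG inhibition, and other candidates must be tested individually.

1. Blot total PAR from fusion and GFP-only cells given 5 µM PARG inhibitor for one hour, with and without 1 mM peroxide. This decides the assay: immunoprecipitate if induction is intact, and otherwise continue below.
2. Prepare extracts without peroxide, since PAR will be supplied. Include protease, PARP and PARG inhibitors to prevent degradation and new polymer synthesis.
3. Load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, or biotin to reveal background binding. Block spare sites with 80 µM biotin and wash twice.
4. Mix 5 µL of packed beads with 2 mg of extract for two hours at 4°C, then wash away unbound protein.
5. Blot inputs and hot SDS eluates for GFP. Include GFP alone to exclude tag binding and GFP-CHD4 to show that the beads work.
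6. Report capture as association, because demonstrating direct binding requires purified protein.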